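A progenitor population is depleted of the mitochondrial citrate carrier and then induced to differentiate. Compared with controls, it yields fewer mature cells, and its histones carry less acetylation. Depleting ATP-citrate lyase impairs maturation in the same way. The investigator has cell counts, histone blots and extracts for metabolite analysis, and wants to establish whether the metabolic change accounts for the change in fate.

Most people would first supply acetate and ACSS2, then confirm that acetyl-CoA rose. Consider how that number arises. Extraction mixes every source:

Total = citrate-derived + acetate-derived + all other acetyl-CoA.

If lineage genes depend mainly on the first term, enlarging the second raises the total without repairing anything. Both knockdowns reduce the first term, so their agreement says nothing about substitution. In carrier-deficient airway basal cells, the bypass actually worsens ciliation. Distinct pools are the probable but unproven reason, and ACSS2 excess could also do harm.

It follows that a rescue should restore the term that was lost. Re-express the carrier against an equally expressed transport-dead mutant. Separately, supply citrate, adding SLC13A5 if the cells lack an importer. Include a transporter-only control, confirm uptake, and anticipate partial recovery.

Because the total cannot report success, measure early lineage-gene chromatin and final cell fate. Because some cell types can substitute acetate, test that separately: establish the medium's acetate content, then cross enzyme with acetate in normal and depleted cells.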